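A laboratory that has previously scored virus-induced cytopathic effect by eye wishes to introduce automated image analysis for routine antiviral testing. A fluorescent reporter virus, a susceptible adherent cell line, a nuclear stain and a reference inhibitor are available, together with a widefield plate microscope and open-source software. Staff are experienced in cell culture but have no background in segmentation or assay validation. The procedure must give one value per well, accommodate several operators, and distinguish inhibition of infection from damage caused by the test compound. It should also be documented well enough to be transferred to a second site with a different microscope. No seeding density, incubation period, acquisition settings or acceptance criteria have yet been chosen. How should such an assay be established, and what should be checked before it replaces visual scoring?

Use the percentage of reporter-positive cells as the value for each well, with nuclear count as a separate toxicity check. In CellProfiler, segment nuclei, measure reporter in and around each, and set the threshold above the 99.5th percentile of each plate's uninfected cells.

In 96-well plates, try 5,000 to 20,000 cells per well, several virus doses and readings at 16, 24 and 48 hours. Choose conditions giving a monolayer with roughly 30 to 50% infection, at or just before the reporter peak and before cells detach. Fix, stain and image four to nine preset fields at 10x, with constant, non-saturating exposures.

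If the virus fuses cells, dying syncytia may lose fluorescence while still attached and be scored as uninfected, which can understate inhibition. Check your pilot images for these. If they are common, fix earlier or also detect syncytia as clusters of nuclei, using cutoffs that find almost none in uninfected wells. Then score nuclei that are reporter-positive or in a syncytium, and record reporter area and syncytia separately too.

Every plate needs at least eight infected and eight uninfected vehicle wells, plus a reference inhibitor series. Test compounds on uninfected cells too, which reveals toxicity and autofluorescence. Flag concentrations that reduce nuclei by more than 20 to 30%, and report EC50 alongside CC50, confirming hits with an ATP viability assay.

Before switching, compare segmentation with manual counts in about twenty varied images, and check a uniformly infected plate for edge effects. Then have each operator run both methods on three days with active, inactive and toxic compounds. Reasonable starting criteria are Z′ of at least 0.5, infected-control CV below 20% and reference EC50 within threefold of its established value.

For transfer, supply the protocol, versioned pipeline and example images with expected results, stating sizes in micrometres. The second site should set its own exposures, image a shared fixed plate, then meet the same criteria independently.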